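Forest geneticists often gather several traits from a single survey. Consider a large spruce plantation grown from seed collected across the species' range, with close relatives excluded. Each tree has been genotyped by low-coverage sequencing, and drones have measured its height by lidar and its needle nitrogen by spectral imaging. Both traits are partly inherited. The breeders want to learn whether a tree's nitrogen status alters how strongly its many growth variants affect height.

Nitrogen (E) might modify genetic effects on height (Y), but size might equally modify genetic effects on nitrogen. In the second case, E contains a term g×Y, where g is a genetic value. An interaction scan for height picks up the variants behind g, and multiplying the resulting score by measured nitrogen yields roughly g²×Y. Height then helps to predict itself. The coefficient is biased, so neither robust standard errors nor a second plantation will help.

The remedy is to put nitrogen's additive polygenic score in the product, since that score does not carry g×Y.

1. Divide the trees 80:20 into discovery and target sets, and standardize both traits. Choose covariates such as block and ancestry components.
2. In discovery, fit Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) + covariates for every variant dosage Gⱼ.
3. In the same trees, fit E ~ dⱼGⱼ + covariates.
4. In the target trees, calculate and standardize S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_E = ΣdⱼGⱼ. Verify that S_E predicts nitrogen. If it does so poorly, the method is unsuitable.
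5. Fit **Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×S_E) + covariates + ε**, and test β₄ = 0. Measured nitrogen remains as a main effect.
6. Exchange the traits and repeat steps 2–5, including both scans.
7. Correct for both directions and every trait pair examined.

A signal in just one direction supports that direction if the opposite test had reasonable power. Signals in both may mean mutual modification. One that appears only with measured nitrogen remains unresolved, because the score captures only part of the trait and can miss real effects.

The method shows directional asymmetry without identifying a causal effect. Its support comes mainly from simulation, so check calibration and power on your own genotypes. Simulate null and one-way interactions, with and without nitrogen-dependent residual variance, and analyze each both ways.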